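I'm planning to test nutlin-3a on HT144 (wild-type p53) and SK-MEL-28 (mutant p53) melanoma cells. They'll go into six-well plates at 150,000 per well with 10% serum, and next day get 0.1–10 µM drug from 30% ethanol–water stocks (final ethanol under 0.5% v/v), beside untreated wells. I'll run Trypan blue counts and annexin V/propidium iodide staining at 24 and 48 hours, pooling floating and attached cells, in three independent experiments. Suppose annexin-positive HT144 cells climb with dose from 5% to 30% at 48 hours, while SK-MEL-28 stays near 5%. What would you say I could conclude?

Nutlin-3a frees p53 from MDM2, so a response confined to your wild-type line fits its mechanism, and pooling floating cells keeps you from discarding the dying population.

Your untreated wells don't control for ethanol, which may rise with dose. However, it would have to cause much of a 25-point increase in one line while sparing the other, which is unlikely below 0.5%. A well containing your highest ethanol concentration would cover that cheaply.

The lines also differ in more than p53, so SK-MEL-28 might simply be harder to kill. That limits a causal claim, but p53 remains the likeliest explanation, since nutlin-3a is reasonably selective up to 10 µM.

You could conclude that nutlin-3a causes dose-dependent cell death in HT144 at 48 hours, with no detectable increase in SK-MEL-28, consistent with a requirement for functional p53. A rise in annexin-positive, propidium iodide-negative cells would support calling it apoptosis. Check your viable counts before describing SK-MEL-28 as unaffected, since annexin misses growth arrest. To establish p53 dependence outright, you would need to show that removing p53 from HT144 blunts the response.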